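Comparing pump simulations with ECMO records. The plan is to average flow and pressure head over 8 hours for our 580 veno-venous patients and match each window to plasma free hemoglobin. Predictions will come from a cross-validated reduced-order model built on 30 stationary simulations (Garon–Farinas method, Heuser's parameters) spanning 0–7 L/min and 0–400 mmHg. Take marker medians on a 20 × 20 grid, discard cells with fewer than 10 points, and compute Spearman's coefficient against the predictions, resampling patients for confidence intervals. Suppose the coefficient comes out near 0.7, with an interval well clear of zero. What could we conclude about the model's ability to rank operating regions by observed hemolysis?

The choice of Heuser's parameters could matter, since alternative sets give very different absolute hemolysis values. Spearman's coefficient, however, changes only if the cells are reordered. A different prefactor does nothing, and different exponents should mostly swap cells with similar predictions, because the sets all predict increasing damage with stress and exposure time. That might shift 0.7 somewhat, but is unlikely to erase it.

Plasma free hemoglobin also reflects clearance, circuit thrombosis and illness severity, which may vary with pump settings. That limits attributing the whole pattern to pump shear, but you are asking about ranking observed hemolysis. Cell medians damp sporadic extremes, and resampling patients accounts for their repeated windows, provided you rebuild the grid medians each time.

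You could reasonably conclude that the model ranks the well-populated operating regions in good, though imperfect, agreement with observed hemolysis: regions predicted to be worse generally have higher median plasma free hemoglobin. Report the coefficient, its interval and the number of retained cells. The conclusion applies to this pump and the clinical range sampled, and does not extend to absolute hemolysis levels or predictions for individual patients.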